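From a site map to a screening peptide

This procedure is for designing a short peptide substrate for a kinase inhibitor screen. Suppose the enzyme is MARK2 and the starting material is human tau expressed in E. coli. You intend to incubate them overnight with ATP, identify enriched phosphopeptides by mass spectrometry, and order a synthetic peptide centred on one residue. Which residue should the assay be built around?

1. Incubate tau and ATP at least three times with MARK2 and three times without. Bacterially expressed substrates can give phosphosites with no kinase added, and a peptide built on one might give no assay signal. For α-synuclein, about half the sites found with PKR also appear in such controls, intermittently. Findings vary across labs, so measure this for your tau.
2. Add equal β-casein to every sample, then digest, enrich, measure and search identically, so that the conditions can be compared. Inject a blank and the controls first to limit carryover.
3. Count each site's detections per condition. When all controls are clean, reproducible sites can be assigned to the MARK2 preparation.
4. Otherwise, extract peak areas from every run, including those lacking an identification, and normalise to β-casein. Try first to select sites that rise by more than the replicate scatter, because presence alone cannot settle a shared site.
5. Order a peptide around a site that passes, and confirm that MARK2 phosphorylates it before screening.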